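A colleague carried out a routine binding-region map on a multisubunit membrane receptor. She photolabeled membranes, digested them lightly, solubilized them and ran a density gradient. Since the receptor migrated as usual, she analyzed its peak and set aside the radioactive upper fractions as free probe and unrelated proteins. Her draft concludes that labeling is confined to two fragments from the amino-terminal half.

The radioactive upper fractions were never identified, and they are exactly where a domain released from the cut receptor would lie. The remaining complex could look normal, because a 10% mass loss slows it by only about 7%. Such release is not well documented, but her data cannot exclude it. For now, her conclusion covers only label recovered in the peak.

She should compare gradients of undigested receptor and of digests labeled with and without excess ligand, examining all fractions and pellets for protein and label. Each competable band needs sequencing or mass spectrometry, since contaminants can show competition too. She should then total the competable signal for each receptor fragment, corrected for gel loading. If escaped regions account for a fraction f, her present shares must be multiplied by (1 − f).

I would also request a directly loaded digest of labeled, purified receptor, allowing for differences caused by purification. If neither search reveals another labeled region, and her two fragments account for the undigested receptor's label, the conclusion can stand.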